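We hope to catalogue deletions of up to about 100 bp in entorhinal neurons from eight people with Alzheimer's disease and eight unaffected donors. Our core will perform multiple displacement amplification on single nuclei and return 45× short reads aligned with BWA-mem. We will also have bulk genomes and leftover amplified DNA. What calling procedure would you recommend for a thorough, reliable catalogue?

Even a true deletion frequently comes with a read that looks undeleted yet carries the linked SNP allele. Requiring spotless linkage consequently misses roughly 30% of phaseable germline deletions in such neurons. No equivalent number is established for somatic ones.

Before anything else, take a few cells from each group and measure recovery of phaseable deletions known from bulk, allowing zero and then one such read. Allow no deletion support on the opposite haplotype. Expect one read of tolerance to halve the misses, approximately, and increase false discoveries. Stop at one, since accuracy beyond that is uncertain.

Next, eliminate candidates above 40% inverted phaseable supporting reads, or above 10% mean minor-allele reads across germline heterozygous SNPs inside them. Within each neuron, divide candidate counts at support two, three and onward by phaseable positions at matching coverage. Fit a flat true rate plus exponential error decay, selecting the lowest support with estimated false discovery under 10%. Retain only cells with decaying rates and converged fits. Check some calls by amplicon sequencing of the leftovers, remembering that early chimeras can also pass.

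If tolerance recovers substantially more, build the catalogue this way.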